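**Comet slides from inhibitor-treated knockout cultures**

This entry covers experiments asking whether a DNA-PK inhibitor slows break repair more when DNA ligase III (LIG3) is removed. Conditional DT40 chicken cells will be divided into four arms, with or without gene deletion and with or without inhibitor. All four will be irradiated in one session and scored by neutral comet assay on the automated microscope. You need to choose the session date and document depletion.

Set the date by extract ligation activity. In these cells it collapses by days 2 to 3, while the western band is still prominent. Holding out for band loss takes you into apoptosis, which begins around day 4 and fragments DNA independently of your treatment.

1. **Induce with 4-hydroxytamoxifen.** Keep untreated cells for reference and follow apoptosis so that death is not scored as failed repair.

2. **Extract on days 0, 2 and 3 to span the decline.** Freeze-thaw at least 30 million cells three times in three packed-cell volumes of hypotonic buffer. Bring to 500 mM KCl for 30 minutes at 4°C to release nuclear proteins.

3. **Remove debris and equalize salt.** Spin for 40 minutes at 14,000 rpm, dialyze the supernatant overnight into buffer with 400 mM KCl and 10% glycerol, and clear again.

4. **Assay joining.** Combine 0.5–2 µg extract and 50 ng SalI-cut pSP65 in 20 µl of 20 mM HEPES-KOH pH 7.5, 10 mM MgCl2, 80 mM KCl, 1 mM ATP and 1 mM DTT. Leave for one hour at 25°C. These conditions mainly report LIG3, so the result is not a measure of cellular repair.

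5. **Free the DNA for electrophoresis.** Treat with SDS, EDTA and protease for 30 minutes at 37°C, separate on 0.7% agarose and stain.

6. **Challenge negative reactions.** Confirm that 5 µg extract remains inactive and that 5 ng purified LIG3β rescues it, showing that ligase is what is lacking.

7. **Blot those same extracts.** Outcomes differ among labs, so compare both readouts against diluted day 0 material. Expect joining to be lost well ahead of the band.

8. **Prepare null cells for confirmation.** An inactive extract cannot exclude residual LIG3 in cells. Use a null line supported by another mitochondrially targeted ligase, remembering that this enzyme may alter repair.

9. **Run the comets before apoptosis.** Once restorable activity loss is evident, irradiate all arms on day 3 and collect the last slides by day 3.5.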